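A hasty reader, seeing detergent erase the MRI contrast between grey and white matter, would assign all that contrast to the lipids washed away. This probably overstates their share, since the treatment also swells fixed brain and can extract iron. Whenever an intervention changes several things, the intended change tends to collect the credit for them all.

**Worked case**

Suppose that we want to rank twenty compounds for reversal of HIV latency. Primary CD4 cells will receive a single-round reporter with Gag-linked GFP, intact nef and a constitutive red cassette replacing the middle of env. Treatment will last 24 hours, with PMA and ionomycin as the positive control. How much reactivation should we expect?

Like the detergent, the replacement has one intended casualty but acts on material with other duties. Envelope corresponds to the lipid, and Tat and Rev to the iron, because the cassette sits in the intron between their coding exons. An insertion there can deplete both, even with the exons intact. Transcription and export of the Gag-linked message then suffer, creating artificial latency. Expect that even the positive control may respond weakly, and that useful compounds may look inert.

Not every laboratory finds this, so check before screening. Transfect the reporter beside its unmodified parent and measure spliced tat/rev RNA, normalised to gag. Low RNA together with weak stimulation points to a construct defect. Prefer a reporter with the cassette downstream of the second tat and rev exons and a separate env deletion, accepting the loss of Nef, and check it too. Since heavier inocula lower the latent fraction, test several doses and compare constructs at matched total infection.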